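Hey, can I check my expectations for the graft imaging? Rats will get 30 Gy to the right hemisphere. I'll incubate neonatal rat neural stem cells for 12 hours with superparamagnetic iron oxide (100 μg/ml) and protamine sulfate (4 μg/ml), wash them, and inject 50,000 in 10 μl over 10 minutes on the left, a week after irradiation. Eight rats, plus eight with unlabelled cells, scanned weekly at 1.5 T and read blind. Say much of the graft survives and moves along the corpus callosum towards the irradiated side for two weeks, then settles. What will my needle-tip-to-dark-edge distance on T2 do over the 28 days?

I first ask what the unlabelled grafts cancel. They cover the needle track, bleeding and radiation changes, but contain no particles, so they cannot reveal iron travelling without donor cells. Could that dominate? Washing removes most free iron, and leftover protamine complexes are bulky and diffuse poorly through tissue. A 10 μl injection may push material along the callosum, but that happens immediately. Macrophages could carry some iron later, yet they would have to outrun a largely surviving, migrating graft to set the edge. I think that is unlikely, though iron staining with donor and macrophage markers would check it.

Then I wonder whether subtracting the first scan cancels blooming. It won't exactly, because the dense deposit blooms more than a thin migrating front, and division dilutes the label. At 1.5 T, I would miss sparse leading cells and underestimate their reach. To flatten the curve, though, nearly all the moving cells would have to fall below detection. With much of a 50,000-cell graft moving along a narrow tract, I expect a visible band.

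So I expect the distance to start above zero from injection spread and blooming, increase towards the irradiated side at days 7 and 14, then roughly plateau through days 21 and 28. The edge may fade or retreat slightly late on. Unlabelled grafts should show only a small, stationary or fading track. I would scan within a day of injection for a baseline, and read the plateau as the position of the detectable front, since retained iron alone cannot show continued survival.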